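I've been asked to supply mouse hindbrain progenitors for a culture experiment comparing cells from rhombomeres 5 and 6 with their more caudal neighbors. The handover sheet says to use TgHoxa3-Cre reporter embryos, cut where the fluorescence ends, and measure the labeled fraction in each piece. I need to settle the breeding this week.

That cut would put caudal r6 in my neighbor cultures, because TgHoxa3-Cre labels only r5 and rostral r6. Both pieces would still look pure by fluorescence. I'll dissect using MafB-Cre instead, since it covers all of r6. First I'll cross both lines and Egr2-Cre separately to one reporter and compare matched embryos, as the boundary evidence is thin. Egr2-Cre will show where r5 ends, the further stretch labeled by TgHoxa3-Cre is rostral r6, and the remainder labeled only by MafB-Cre should be caudal r6. Dark tissue counts as outside r5/r6 only after I've verified coverage.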